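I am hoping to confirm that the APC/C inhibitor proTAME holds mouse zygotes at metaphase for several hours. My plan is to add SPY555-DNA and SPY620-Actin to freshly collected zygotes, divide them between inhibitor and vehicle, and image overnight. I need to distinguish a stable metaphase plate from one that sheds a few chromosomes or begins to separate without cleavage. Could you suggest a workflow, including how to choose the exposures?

Most people would stain the zygotes intact, but that may leave too little signal to see a stray chromosome, making an imperfect arrest look complete. Labeling of live mouse zygotes with your two dyes is reported to be much stronger when the zona pellucida is removed with acid Tyrode's first. Your question depends on faint detail, so try that before the inhibitor experiment.

1. Make two groups of about 10 sibling zygotes. Pass one briefly through acid Tyrode's (Sigma-Aldrich T1788) and straight into KSOM rinses. Leave the other intact.
2. Incubate each for 1.5 hours at 37°C and 5% CO2 in 500 µl of KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. Users describe more consistent labeling without an oil overlay at this point.
3. Wash into KSOM containing both dyes at 1:1,500, and cover with mineral oil for imaging.
4. Set a common exposure on the brighter group, below saturation, and compare background-subtracted intensities at the same cell-cycle stage. Look particularly at the DNA channel, as it is unclear how large the gain is or whether each dye shares in it.
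5. Let these pilot zygotes divide without inhibitor. Compare mitotic timing and cleavage with unstained intact and unstained zona-free controls. Any delay caused by stripping, dye or light could otherwise be mistaken for drug action.
6. For the main experiment, prepare inhibitor and vehicle groups identically. Choose exposures on metaphase zygotes with that preparation, since values taken from intact cells could saturate a stripped cell's plate.
7. Score plate persistence, stray chromosomes and furrowing until well after the vehicle group has cleaved.

If the stripped pilot zygotes are clearly brighter, reveal detail you need and divide as well as their intact siblings, run the arrest experiment zona-free with exposures set accordingly. If they fall short, run it on intact zygotes.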